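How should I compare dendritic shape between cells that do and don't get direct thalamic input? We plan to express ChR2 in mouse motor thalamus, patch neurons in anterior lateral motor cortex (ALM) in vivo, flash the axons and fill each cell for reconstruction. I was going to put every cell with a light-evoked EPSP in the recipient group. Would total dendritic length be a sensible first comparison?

Best answer: Yes, but fix the groups first. Some responders probably get their EPSP through spiking neighbors, and including them could blur any anatomical difference.

In a calibration set, deliver 2 ms, 20 mW pulses in a 400 µm spot, and time each EPSP from light onset to 10% of peak. Put 1 mM tetrodotoxin (TTX) on the craniotomy, confirm that spikes are blocked, and stimulate again. In mouse ALM in vivo, some EPSPs survive while later-starting ones vanish. Count the survivors as connected.

Survival may not require the 4-aminopyridine (4-AP) used in slices. Check by adding 100 µM with the TTX in several cells, especially those that lost their response. If nothing returns and early EPSPs survive TTX alone, omit it. If a lost EPSP returns, calibrate with both drugs.

Now compare pre-drug latencies with those classifications, using 5 ms as the ALM cutoff. Overlapping groups mean staying with pharmacology. Otherwise, sort the remaining cells without drugs under the same light, report onsets below 5 ms as inferred connections, and compare dendrites between those groups.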